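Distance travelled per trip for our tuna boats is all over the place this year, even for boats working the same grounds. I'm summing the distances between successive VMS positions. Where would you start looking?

I'd start with the time between positions. Summing straight lines misses the turns between fixes, and tuna boats turn a lot while searching, so a boat reporting every four hours can appear to travel much less than one reporting hourly. For each trip, tabulate the median interval, longest gap and highest implied speed, then plot a few of the longest and shortest tracks.

If distance per day falls as the interval grows, thin all tracks to a common interval and flag trips with long gaps. Interpolating won't recover the missing turns.

If you see impossible speeds, say above 20 knots, look for bad fixes or records out of order. Sort by vessel and UTC time, remove duplicates and isolated jumps, and make sure the sum restarts for each trip. Use great-circle distances, especially if boats cross 180° longitude, where simple subtraction creates enormous steps.

If distance per day looks sensible but durations don't, trips are probably being merged or split. Check departures and returns against logbooks, and look for unloading ports missing from your list. A unit that goes silent through a port call can also merge two trips, because no position falls inside the port. Split where a boat disappears inbound and reappears outbound with time to spare for a stop, and confirm against landings.

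If all that is clean, the spread may be real, since search time and transshipment can vary greatly on the same grounds. Running last year's data through the same script will help show whether the change lies in your processing or in this year's data.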